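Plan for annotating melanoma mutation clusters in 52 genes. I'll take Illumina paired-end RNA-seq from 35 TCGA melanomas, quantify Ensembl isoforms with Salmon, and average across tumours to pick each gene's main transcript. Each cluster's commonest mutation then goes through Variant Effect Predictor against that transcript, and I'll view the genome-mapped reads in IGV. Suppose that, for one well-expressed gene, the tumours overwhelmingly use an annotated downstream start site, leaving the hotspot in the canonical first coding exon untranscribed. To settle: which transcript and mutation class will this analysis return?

The analysis will return the downstream-start isoform and classify the hotspot as non-coding: an upstream gene variant, provided it lies within VEP's default 5 kb window. That makes it a candidate promoter mutation.

Could uneven Illumina coverage pick the wrong isoform? GC bias and weak 5′ coverage can tip close calls, but here one annotated start dominates in a well-expressed gene across 35 tumours. Loss of 5′ reads would also count against the longer canonical transcript, so it would not reverse the choice. Salmon should assign most abundance to the shorter isoform, and IGV should show almost no reads over the hotspot, with coverage rising at the downstream start.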